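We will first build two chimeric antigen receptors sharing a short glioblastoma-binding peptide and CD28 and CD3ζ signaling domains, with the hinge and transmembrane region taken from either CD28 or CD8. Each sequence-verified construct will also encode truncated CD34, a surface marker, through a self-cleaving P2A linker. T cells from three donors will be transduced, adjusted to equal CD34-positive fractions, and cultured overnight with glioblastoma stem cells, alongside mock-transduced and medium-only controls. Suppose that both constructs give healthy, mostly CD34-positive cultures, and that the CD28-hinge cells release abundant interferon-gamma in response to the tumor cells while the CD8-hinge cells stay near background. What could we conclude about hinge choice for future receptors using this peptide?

Interferon-gamma in the medium would show that the CD28-hinge cells were activated and the CD8-hinge cells largely were not. To blame the hinge's ability to support recognition, I would need comparable T cells meeting the same targets with comparable amounts of receptor on their surfaces.

Could poor cultures or unequal transduction explain the gap? Both products are healthy and matched for CD34-positive fraction, and the same three donors supply each, so that seems unlikely. Could the CD28-hinge response be spontaneous signaling or donor reactivity against the tumor? Medium-only wells would reveal the first and mock-transduced cells the second. With those quiet, I would accept the positive result.

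But does CD34 tell me that the receptor reached the surface? P2A separates the two proteins during translation, after which each folds and travels independently. Surface CD34 therefore shows that the construct was delivered and translated. The receptor could still misfold, remain in the endoplasmic reticulum or be rapidly degraded, and sequence verification excludes none of those fates. Is that a serious possibility here? The exchanged hinge sits directly beside a short peptide and contains cysteines, while the transmembrane region influences assembly and stability. The swap could therefore plausibly change surface display. An absent receptor and a displayed receptor with unsuitable geometry would both give healthy, CD34-positive, unresponsive cells. They would teach different lessons, though, because a display defect might disappear with a different junction or linker.

I would conclude only that this CD28 hinge and transmembrane construct works in this assay and is the sensible one to advance. I am confident the result would not establish that the peptide needs a CD28 hinge, particularly as two regions changed together. Before ruling out CD8 hinges for future receptors, I would measure surface receptor directly on intact CD34-positive cells, using a reagent against the peptide or an identical extracellular tag. Comparable display would support a functional difference, while missing receptor would point to an expression problem.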